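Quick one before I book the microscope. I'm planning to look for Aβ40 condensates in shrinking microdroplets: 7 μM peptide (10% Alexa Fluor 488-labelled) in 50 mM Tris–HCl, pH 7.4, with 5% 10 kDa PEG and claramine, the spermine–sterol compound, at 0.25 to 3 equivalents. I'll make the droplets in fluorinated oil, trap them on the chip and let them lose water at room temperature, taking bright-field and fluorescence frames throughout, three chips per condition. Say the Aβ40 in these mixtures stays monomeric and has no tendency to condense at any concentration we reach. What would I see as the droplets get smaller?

Let's start with what leaves the droplet, which is essentially just water. Halving the diameter concentrates everything eightfold, giving us 56 μM peptide, about 40% PEG, 400 mM Tris and 14–170 μM claramine.

Now suppose we ended up reporting condensates that weren't real. The step our replicate chips couldn't check is whether the other ingredients separate by themselves, making bodies that take up labelled peptide. For that, we need a second phase big enough to see. PEG readily separates with dextran or strongly salting-out ions such as phosphate and sulfate, but we have no second polymer, and Tris chloride is poor at driving this at room temperature. Claramine is amphiphilic, but its charged spermine group favours dissolved molecules or micelles far below optical resolution. Even after eightfold concentration, it makes up only around 0.01% of the droplet at most. Convincing false condensates are therefore unlikely.

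We could also go too far and dry the droplets until PEG or buffer solidifies. That needs roughly tenfold concentration or more, and it should look like whole-droplet solidification or crystals, quite unlike round, fusing bodies.

So we should see droplets that shrink smoothly, stay clear in bright field and remain evenly fluorescent, growing brighter per unit area while total fluorescence stays about constant apart from bleaching. We might get a faint rim from interfacial adsorption, but no internal puncta or fusion events before near-dryness. Book the microscope, and use a peptide-free run to mark where that drying endpoint falls.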